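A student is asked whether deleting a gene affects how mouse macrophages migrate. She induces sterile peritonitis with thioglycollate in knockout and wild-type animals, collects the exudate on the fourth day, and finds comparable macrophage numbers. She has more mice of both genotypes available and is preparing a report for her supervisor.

**Question 1. What do her numbers establish?**

They describe accumulation and could have revealed a defect confined to entry. However, a pool that fills half as fast and loses each cell half as readily settles at the same size. Poorly motile macrophages could therefore give an ordinary count. Such cancellation is a reasonable but unproven explanation, so she needs to test movement in her own animals.

**Question 2. Which experiments should she perform?**

She should trigger a brief exodus, after confirming that her lipopolysaccharide (LPS) clearly reduces wild-type counts. Four days after 1 mL of 4% thioglycollate, she randomly assigns each genotype to intraperitoneal LPS (1.25 µg in 250 µL) or PBS. Four hours later, she lavages and counts all live F4/80-positive macrophages, gating out eosinophils. Ten mice per arm can detect about a 1.7-fold retention difference if natural-log counts have a standard deviation of 0.3.

She must also run transwells, however those counts turn out. Using about six LPS-free donors per genotype, she seeds 100,000 cells in serum-free medium containing 0.5% BSA over 5 µm pores. The lower wells contain either no chemokine or 10 ng/mL MCP-1. At 18 hours, she counts cells beneath the membrane.

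**Question 3. How should she reach a verdict?**

Retention is the geometric mean count after LPS divided by that after PBS. She fits log counts to genotype, treatment, and their interaction, then exponentiates the interaction to obtain Q, knockout retention over wild-type retention. A significant drop in just one genotype does not establish a difference. She compares basal and stimulated transwell counts separately, because fold changes can conceal general slowness.

A confidence interval for Q above 1, backed by fewer transwell crossings, indicates impaired migration. Calling it normal requires both assays' intervals to stay within preset equivalence bounds. Conflicting results call for checking viability and LPS-induced cytokines, or tracing labeled cells to draining lymph nodes.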